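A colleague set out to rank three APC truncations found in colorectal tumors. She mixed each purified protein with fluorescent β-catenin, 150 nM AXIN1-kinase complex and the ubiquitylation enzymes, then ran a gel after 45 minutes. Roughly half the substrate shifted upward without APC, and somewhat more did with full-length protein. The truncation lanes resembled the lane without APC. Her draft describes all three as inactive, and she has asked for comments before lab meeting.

These gels cannot establish inactivity. With half the substrate converted by the AXIN1-kinase complex alone, even full-length APC can give at most a doubling, and partial activity is easily lost in the scatter. She should repeat the comparison with GSK3 partly inhibited in every tube. This suppresses the APC-free reaction most and can stretch the wild-type effect to around sixfold.

1. Assemble 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC and 100 nM neddylated SCF-βTrCP with E1, UBCH5 and ubiquitin. Add CHIR-99021, then start with 5 mM ATP.
2. First test only full-length APC and no APC, using 0 to 20 µM inhibitor at constant DMSO. Sample at 15, 30 and 60 minutes.
3. Measure f, the poly-ubiquitylated share of each lane's β-catenin fluorescence. Avoid the ubiquitin channel, which includes free chains and modified APC. Count everything above the mono- and di-ubiquitylated background, since APC shortens chains while modifying more molecules.
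4. Select the largest f(wild type)/f(no APC) that leaves a measurable denominator and some unreacted substrate. About 5 µM and 30 minutes is the starting guess, but the evidence for that optimum is limited, so her pilot should decide. The drug competes with ATP, and changing ATP or kinase levels requires a new titration.
5. Test all proteins and the no-APC reference at that single dose in three independent experiments. Report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].
6. For a negative control, use kinase-dead GSK3β or leave out the AXIN1-kinase complex. A few micromolar inhibitor will not stop the reaction.
7. Verify by phosphodegron immunoblot that phosphorylation follows ubiquitylation, and check that the order holds at 60 minutes.

She should expect tiers. Truncations keeping some β-catenin-binding repeats may retain about half the stimulation, while those with none should sit near baseline. Defects that depend on other cellular factors will go undetected.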